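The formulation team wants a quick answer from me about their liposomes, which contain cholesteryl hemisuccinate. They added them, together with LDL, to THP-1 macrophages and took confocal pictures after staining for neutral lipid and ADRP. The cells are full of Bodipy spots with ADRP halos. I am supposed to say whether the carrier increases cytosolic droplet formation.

Halos alone cannot tell me. In macrophages loaded with hemisuccinate-enriched LDL, ADRP can ring lipid that other evidence places in endolysosomes. I will co-stain LAMP-2 and profile the haloed spots in single slices, with a threshold that leaves acetylated LDL control droplets negative. LAMP-2 peaks bracketing Bodipy mean an endolysosome. Only spots with ADRP and no LAMP-2 ring count as droplets. Results across labs are mixed, and liposomes may act differently, so I will check by electron microscopy for an enclosing bilayer.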